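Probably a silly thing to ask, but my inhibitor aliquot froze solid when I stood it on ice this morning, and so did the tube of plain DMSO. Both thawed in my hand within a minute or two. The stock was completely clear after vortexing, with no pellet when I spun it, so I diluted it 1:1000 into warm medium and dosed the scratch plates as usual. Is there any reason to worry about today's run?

No, today's run should be fine. Pure DMSO freezes at about 18.5 °C, so both it and stocks made in it normally go solid on ice, and sometimes even on the bench in a cool room. The same thing happens whenever your aliquots go into the freezer, and one extra brief freeze and thaw is harmless to typical small molecule inhibitors.

The only real concern would have been compound coming out of solution and lowering the dose. A clear stock after vortexing, with no pellet after spinning, is just the check you needed. Diluting into warm medium was also right, and 1:1000 gives 0.1% DMSO, which most cells tolerate well. Carry on with imaging and analyse the plates as usual.

Next time, keep the working aliquot and the plain DMSO in a rack at room temperature while you set up, away from bright light. Let them warm fully before opening, because DMSO readily absorbs moisture, which can reduce a compound's solubility over time.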